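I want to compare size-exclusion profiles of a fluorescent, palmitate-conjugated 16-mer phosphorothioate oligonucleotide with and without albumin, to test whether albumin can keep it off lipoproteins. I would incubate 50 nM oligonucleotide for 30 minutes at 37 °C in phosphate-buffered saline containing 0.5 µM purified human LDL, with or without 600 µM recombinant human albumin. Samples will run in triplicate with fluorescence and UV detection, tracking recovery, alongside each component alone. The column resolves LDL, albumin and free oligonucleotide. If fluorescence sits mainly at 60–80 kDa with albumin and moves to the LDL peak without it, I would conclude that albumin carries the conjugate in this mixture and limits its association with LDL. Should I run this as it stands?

Your mixture has ten LDL particles and 12,000 albumin molecules per oligonucleotide, so neither carrier should run out of sites. Albumin outnumbers LDL 1,200-fold, which means LDL would need roughly that much greater affinity per particle to take half the conjugate. That competition is what you want to measure. A single palmitate should also exchange within seconds to minutes, making 30 minutes a reasonable incubation.

The column could disturb the balance, because it dilutes the sample and separates the carriers. However, even tenfold dilution leaves about 60 µM albumin travelling with the conjugate, and dissociation would tend to produce trailing or free material. Could LDL instead shed its cargo into the albumin following behind it? Your albumin-free run addresses that, since fluorescence remaining with LDL would show that the complex largely survives the separation.

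The identity of the 60–80 kDa peak matters too. A roughly 6 kDa conjugate on albumin should elute there, but an extended or self-associated oligonucleotide can also run larger than its mass suggests. Your column resolves free oligonucleotide from albumin, and the conjugate-only run would expose such a species. Likewise, the albumin-only run will reveal background fluorescence from about 40 mg/mL protein, while recovery tracking would flag column adsorption or quenching large enough to distort the main result.

Finally, albumin might bind the phosphorothioate backbone as well as the palmitate, and plasma contains other competing carriers. Neither affects your conclusion, which specifies no binding mechanism and is confined to this mixture.

Yes, run it as it stands. With good recovery, the shift you describe would support the conclusion that albumin carries the conjugate and limits its association with LDL under these conditions.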